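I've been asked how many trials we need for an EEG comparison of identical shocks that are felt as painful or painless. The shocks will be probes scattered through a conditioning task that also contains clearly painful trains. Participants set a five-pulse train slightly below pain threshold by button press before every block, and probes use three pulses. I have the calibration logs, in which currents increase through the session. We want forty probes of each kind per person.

Ordinarily I'd assume an even split and schedule eighty, but self-chosen currents can hurt more when imposed, outweighing both the lower target and the shorter train. If three quarters hurt, I'd need about 160. Those rising currents don't reassure me, since ratings can climb too and recalibration preserves the bias. I'll pilot the real task first. If most probes hurt, I'll try two pulses, an untested fix, and pilot again. Then I'll divide forty by the rarer response's proportion and allow extra for individual variation and rejected epochs.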